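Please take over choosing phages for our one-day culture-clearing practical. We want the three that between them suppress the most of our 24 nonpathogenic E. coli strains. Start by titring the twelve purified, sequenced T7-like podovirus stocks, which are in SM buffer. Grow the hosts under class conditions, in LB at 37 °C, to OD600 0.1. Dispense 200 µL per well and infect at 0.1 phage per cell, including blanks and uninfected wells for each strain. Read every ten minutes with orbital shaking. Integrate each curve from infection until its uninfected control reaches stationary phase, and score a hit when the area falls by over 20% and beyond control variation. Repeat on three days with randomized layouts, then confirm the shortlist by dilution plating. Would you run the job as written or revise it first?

The failure that matters would be a trio that scores well in the screen but leaves the class with cloudy cultures. Resistant regrowth is one route to that outcome, because an integrated area can conceal an early collapse followed by recovery. However, T7-like phages generally complete a cycle in roughly twenty minutes at 37 °C, so infection at 0.1 phage per cell should clear a susceptible culture within a few rounds. Rare resistant mutants need several more hours to become visible. That would matter for lasting control, but much less for a one-day demonstration.

The integration window could also distort the ranking if a long plateau or overnight regrowth swamped the early lysis. Ending it when each strain's own control reaches stationary phase limits this problem and accommodates different growth rates. A 20% reduction is a lenient threshold and could admit partial suppression, but the stated aim is breadth of suppression, and productive infection at this low starting density should usually exceed it by a wide margin.

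Turbidity might also fall without phage multiplication. Lysis from without requires many particles per cell and is implausible at this dose, while purification and dilution make carried-over bacteriocins or buffer effects unlikely. Dilution plating then distinguishes individual plaques from nonspecific killing. Titres measured on one host may overstate infectivity on another, but poor infection of a strain is part of what the screen should detect. Finally, phages sharing a receptor may cover the same strains. The complete matrix of twelve phages against 24 hosts exposes that overlap and allows the trio to be chosen for combined coverage.

The job should be run as written. The screen uses the same strains, medium and temperature as the practical, over a comparable period, and the shortlist receives an independent check of productive infection. Some late regrowth remains possible, but confidence is fairly high that it will not lead to a poor choice for this class.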